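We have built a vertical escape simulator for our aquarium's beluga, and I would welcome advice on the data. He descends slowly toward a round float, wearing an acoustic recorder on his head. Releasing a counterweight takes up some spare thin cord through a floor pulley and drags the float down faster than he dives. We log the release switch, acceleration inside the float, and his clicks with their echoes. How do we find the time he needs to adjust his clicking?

Your three records mark different events. The switch marks the weight's release. The accelerometer starts when the cord begins to tension and tip the float, which does little to a sphere's echo. Only the acoustic record shows the escape as he receives it. Even a tenth of a second of take-up could be as long as the latency you are after.

First, filter the audio to his click band and place the echo envelopes side by side, converting delay to distance with sound speed × delay / 2.

Second, retain dives where the float's trace makes a crisp V. Its vertex, where the gap begins to widen, is your zero. Time the lengthening of his click intervals from there.

Third, grade each drop by its root-mean-square acceleration, with gravity removed, over the half second after the initial transient.

Finally, measure the interval between that transient and the vertex, and inspect the echoes within it. Steady strength and slope suggest that he had no cue, although they cannot prove it. Should the turn be rounded, or he respond by the vertex, add a latency counted from the first bend in the trace.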